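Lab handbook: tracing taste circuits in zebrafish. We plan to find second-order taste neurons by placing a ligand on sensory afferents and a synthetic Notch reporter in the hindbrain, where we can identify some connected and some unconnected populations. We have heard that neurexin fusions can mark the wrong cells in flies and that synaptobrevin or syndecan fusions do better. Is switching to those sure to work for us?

No. In the fly antennal lobe, both confine uniglomerular labeling to donor glomeruli, whereas overexpressed neurexin can label non-partners despite reaching active zones. Results are mixed across labs, and in fish these two are only sensible starting points.

1. Express each separately in the afferents, since either may miss partners.
2. Confirm receptor expression in connected and unconnected populations, so that both can respond.
3. Count labeled cells in both against ligand-free controls, because staining cannot establish specificity.
4. If unconnected cells exceed background, try another domain or less ligand and retest.
5. Use only a fusion that labels known partners and leaves non-partners at background.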